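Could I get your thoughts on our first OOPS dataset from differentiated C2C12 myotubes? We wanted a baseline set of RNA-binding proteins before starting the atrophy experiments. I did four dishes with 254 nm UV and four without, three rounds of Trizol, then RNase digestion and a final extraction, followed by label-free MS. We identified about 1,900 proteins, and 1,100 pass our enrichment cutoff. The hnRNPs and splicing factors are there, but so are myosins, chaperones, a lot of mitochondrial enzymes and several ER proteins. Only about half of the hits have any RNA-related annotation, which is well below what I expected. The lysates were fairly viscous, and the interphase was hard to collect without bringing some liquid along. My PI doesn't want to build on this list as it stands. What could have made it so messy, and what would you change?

I suspect you carried free protein along with the interphase, for two reasons. First, crosslinked complexes bring uncrosslinked protein with them, so separately extracted no-UV dishes underestimate background and nonbinders can pass your cutoff reproducibly. Extra rounds won't eliminate that, so call your hits UV-enriched candidates for now.

Second, you probably overloaded the Trizol. Myotubes are packed with protein, and viscous lysates separate poorly, trapping myosins and chaperones. Try two to three times more Trizol, starting around 2 to 3 ml per 10 cm dish, split between tubes. Homogenize until it pipettes freely and spin out insoluble debris before adding chloroform. Remove both liquid phases with a gel-loading tip, fully disperse the interphase each round, and add a fourth round.

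Next, check the analysis. Normalizing UV and no-UV samples to the same median distorts the ratios, while imputing low values for missing controls can manufacture hits. Inspect the raw intensities, require detection in at least three UV replicates, and start with twofold enrichment at 1% FDR. List proteins absent from the controls separately.

The ER hits may be glycoproteins, which reach the interphase without RNA and can leak into the final organic phase. Collect that phase conservatively and flag them. Some of your surprises may also be real, since annotation is incomplete.

The quickest check is to rank your existing hits by UV enrichment and abundance. If known binders dominate the top and myosins sit near the cutoff, you have a useful shortlist. If even hnRNPs are weakly enriched, titrate UV across roughly 150 to 400 mJ/cm², with the lid off and PBS removed.

Before more MS, compare your current loading with a quarter of it, including no-UV controls. Blot equal interphase aliquots, with and without RNase, for HuR and myosin heavy chain. Crosslinked RNA slows a protein, so RNase should strengthen HuR at its normal mass, while an unchanged band is mostly free protein. Require that shift before calling a surprise hit a binder.

Then repeat with four replicates and matched total proteomes, which you'll need for atrophy anyway. SILAC-label from the myoblast stage and mix equal amounts of UV and no-UV myotubes before extraction, so free protein comes out near 1:1. If background persists, use a silica-based purification such as 2C to establish an independently supported core list.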